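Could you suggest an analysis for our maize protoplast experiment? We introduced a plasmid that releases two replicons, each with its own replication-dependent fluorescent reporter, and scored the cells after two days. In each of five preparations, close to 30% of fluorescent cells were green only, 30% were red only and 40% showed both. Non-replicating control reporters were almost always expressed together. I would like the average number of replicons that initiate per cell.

The standard conversion will serve. It underestimates founders when one colour establishes more often than the other, which can happen even on a shared plasmid and shows up as unequal single-colour classes. Yours match in every preparation, so equal shares are justified.

Assuming independent Poisson founders, use λ = 4 artanh(f), where f is the double-positive fraction. With f = 0.40, λ is about 1.7, and the mean per fluorescent cell, λ/(1 − exp(−λ)), is about 2.1. Calculate this for each preparation, then bootstrap whole preparations for your interval.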